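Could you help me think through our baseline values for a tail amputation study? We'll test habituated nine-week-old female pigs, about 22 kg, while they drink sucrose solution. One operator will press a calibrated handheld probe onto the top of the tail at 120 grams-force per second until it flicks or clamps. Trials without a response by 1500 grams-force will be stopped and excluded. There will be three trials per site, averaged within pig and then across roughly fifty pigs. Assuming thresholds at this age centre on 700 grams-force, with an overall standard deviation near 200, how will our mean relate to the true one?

Dropping non-responses removes the highest thresholds, so the first thing to check is how often you would reach the limit. Your cut-off is four standard deviations above 700 grams-force. For a roughly normal distribution, that excludes about three trials in 100,000, or 0.005 of your 150 trials per site, and lowers the mean by about 0.03 grams-force. Thresholds may be right-skewed, but even losing 1% of trials near 1600 would lower it by only about 9. For comparison, your standard error will be roughly 16–28, depending on how much variation lies between pigs.

Timing also looks comfortable. A typical trial takes about six seconds and the longest 12.5, which a drinking bout should cover. A combined pig and operator delay of roughly 0.2 seconds would add about 24 grams-force, or 3%, but that is part of a threshold measured at this ramp rate and should largely cancel in later comparisons.

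Your mean should therefore be essentially unbiased for the withdrawal threshold under this protocol, landing near 700 grams-force, usually within about 30–55. Keep the cut-off and record any trials that reach it, though you will probably have none.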